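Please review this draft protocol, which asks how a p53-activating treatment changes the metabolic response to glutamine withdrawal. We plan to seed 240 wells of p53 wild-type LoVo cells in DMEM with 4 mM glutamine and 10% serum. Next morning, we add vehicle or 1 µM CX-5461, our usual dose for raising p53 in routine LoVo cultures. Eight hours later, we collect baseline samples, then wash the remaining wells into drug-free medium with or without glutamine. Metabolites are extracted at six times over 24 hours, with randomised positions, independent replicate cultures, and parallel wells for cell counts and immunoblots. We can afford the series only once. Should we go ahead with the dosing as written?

With one attempt available, the costliest outcome would be extracting 240 wells and finding that p53 had never risen. That would be a real worry if we had borrowed the dose from another line or were dosing starved cells. Here, 1 µM is our established dose in LoVo, and we apply it in complete medium with glutamine and serum. Nucleolar stress and DNA damage stabilise p53 within a few hours, so eight hours should suffice, and overnight attachment gives us little reason to expect a different response from routine cultures.

Next we consider the washout. Because p53 turns over quickly, the signal could fade in drug-free medium. However, the damage caused by CX-5461 does not vanish with a wash, and from memory its inhibition of Pol I transcription is also poorly reversible. We need not rely on that recollection, since the cells enter withdrawal already treated and the parallel immunoblots will show how long p53 stays raised.

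Could arrest or death masquerade as a metabolic change? Eight hours is well under one doubling, so cell numbers should be similar at baseline. They may diverge afterwards, but we have parallel counts for normalisation, and the treated wells with glutamine separate the drug's own effect from its effect on withdrawal. Extra death confined to the combination would be part of the response, with the earlier samples showing what preceded it. Both glutamine conditions undergo the same wash, and randomisation covers plate position.

Finally, CX-5461 has effects that do not require p53. Those would limit a claim that p53 causes the metabolic changes, but our question is what the treatment does, and the design answers that.

The risk that this dosing wastes the series looks low, and we should go ahead as written.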